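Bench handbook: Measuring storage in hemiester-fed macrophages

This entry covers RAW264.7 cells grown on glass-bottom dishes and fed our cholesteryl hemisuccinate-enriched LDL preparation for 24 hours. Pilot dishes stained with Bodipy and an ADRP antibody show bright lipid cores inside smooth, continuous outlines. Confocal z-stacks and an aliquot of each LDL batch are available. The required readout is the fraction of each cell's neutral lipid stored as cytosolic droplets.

Test every outlined core for a LAMP-2 ring before recording it as a droplet. With this feed, ADRP outlines can enclose apparently endolysosomal lipid, so relying on them may put most of the lipid in the wrong compartment.

1. Run acetylated and native LDL dishes alongside. They supply a real droplet reference and a baseline.
2. Leave serum in the medium and record viability. Native LDL loads strongly without serum, and the hemiester is toxic.
3. Label LAMP-2, ADRP and Bodipy in the same dish. Separate dishes cannot show whether one structure has both proteins.
4. Take line profiles in single planes, because projections can create false overlap. Fix the ring threshold so that reference droplets are LAMP-2-negative.
5. Score a core with LAMP-2 peaks on either side as an endolysosome, even if ADRP is present. Score a droplet only when ADRP is present and the LAMP-2 ring is absent. This decision affects the result most. Do not sort by size, which is merely a clue.
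6. Sum the volume in each class and divide by that cell's entire Bodipy volume. Give double-positive and unresolved cores separate columns so that they cannot inflate the droplet fraction.
7. Confirm without antibodies. Experience elsewhere is mixed, and the evidence is limited to high doses in this line, so check our preparation. Look by electron microscopy for a bilayer enclosing dense material, as droplets have only a monolayer. Compare cholesteryl linoleate-to-oleate ratios with the saved LDL and controls by mass spectrometry, as processing lowers the ratio sharply. Withdraw particles for 96 hours, as droplets diminish while trapped lipid remains.
8. File the pilot images as "ADRP-decorated neutral lipid structures," since two channels cannot assign a compartment. Note that endolysosomes are likely.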